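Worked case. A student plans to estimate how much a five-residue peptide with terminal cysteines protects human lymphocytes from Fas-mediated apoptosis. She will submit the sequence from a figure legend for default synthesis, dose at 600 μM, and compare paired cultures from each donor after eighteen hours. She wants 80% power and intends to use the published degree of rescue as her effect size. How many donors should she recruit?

Solution. The calculation imports an effect size, and an effect size belongs to a particular substance. When that substance is rebuilt from an abbreviated description, unlisted modifications vanish, and even the sign of the effect may change.

Figure legends often omit a peptide's caps, and default synthesis doesn't supply them. A short peptide with cysteine termini can preserve lymphocytes when N-acetylated and C-amidated, yet harm them severely when its ends are free. The harm has not been quantified, but she should expect it at this dose. Additional donors would only give her a more precise measurement of the wrong compound.

The number therefore can't be chosen yet. She should establish the termini from the published methods, order peptide and controls with both caps, and inspect the certificate. Next she should titrate the reduced peptide alone, at 10 to 600 μM for eighteen hours, retaining doses that leave approximately 90% viability or more. A small pilot at such a dose, with peptide and stimulus added together, can then check for rescue and provide the donor-to-donor variation for her power calculation.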